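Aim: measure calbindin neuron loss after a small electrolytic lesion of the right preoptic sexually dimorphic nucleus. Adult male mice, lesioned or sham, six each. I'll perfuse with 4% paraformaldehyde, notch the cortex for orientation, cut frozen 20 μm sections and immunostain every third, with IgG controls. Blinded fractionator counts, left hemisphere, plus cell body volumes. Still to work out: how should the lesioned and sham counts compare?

The lesion is on the right, but the counts are on the left, so this plan measures the unlesioned nucleus. Counting one side is often reasonable, and any natural left-right asymmetry would be shared by both groups. Here, though, the treatment itself is one-sided, and the left cannot stand in for the right.

A small electrolytic lesion destroys tissue around the electrode tip. The nucleus lies near the midline, but the third ventricle separates it from its partner, so a well-placed lesion should spare the left. Secondary changes in calbindin expression or cell size are possible there, but they would not measure the neurons destroyed.

As planned, lesioned and sham mice should have similar counts and probably similar cell body volumes, even if the right nucleus is completely ablated.

Change the plan to count the right nucleus in both groups, using the cortical notch to confirm the side, and keep the left as a within-animal reference. Map lesion placement on adjacent Nissl sections. Accurate lesions should give clearly lower right-side counts than shams, in proportion to how much of the nucleus was hit.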